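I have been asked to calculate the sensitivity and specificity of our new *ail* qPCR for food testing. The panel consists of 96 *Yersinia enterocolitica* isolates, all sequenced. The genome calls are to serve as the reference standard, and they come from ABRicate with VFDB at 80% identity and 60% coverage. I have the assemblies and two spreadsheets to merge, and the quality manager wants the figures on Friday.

Both figures depend on the genome calls being right, so I have to start there. This particular screen can return nothing for *ail* across all true *Y. enterocolitica* carriers. If that happened here, every correct qPCR positive would be scored as false, and I would have no reference positives from which to calculate sensitivity.

Would hits for other virulence genes reassure me? They would not, because those survive the failure. So does detection of *ail* in *Y. pseudotuberculosis*. I need a control from the panel's own species.

First, I will see which organism our VFDB copy takes its *ail* from. A distant reference is the suspected cause, although that is unproven. The failure is only established for one database version at these thresholds, so I must test our installation.

Second, and most important, I will run an independently confirmed biotype 4 carrier with the same command. If it comes back empty, that spreadsheet column cannot be our standard.

Third, I will annotate the whole panel with Bakta and pull out possible *ail* genes, since annotation is known to recover what the screen misses.

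Fourth, I will align them against *Y. enterocolitica ail* so that OmpX does not slip in under a similar name. Known carriers and non-carriers will set my cutoffs. I must keep the qPCR results out of that choice, or the evaluation becomes circular.

Fifth, I will compare the calls with sequence types and companion markers. I expect *ail* with *ystA* in biotypes 2–5, and usually *ystB* without either in 1A. Virulence plasmid genes or *ystA* in a negative would send me back to the assembly. A missing plasmid proves little, as cultures can lose it.

Only then will I calculate sensitivity as the fraction of confirmed carriers testing positive, and specificity as the fraction of confirmed non-carriers testing negative. Friday's report will include counts, methods, database version, cutoffs and control results.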